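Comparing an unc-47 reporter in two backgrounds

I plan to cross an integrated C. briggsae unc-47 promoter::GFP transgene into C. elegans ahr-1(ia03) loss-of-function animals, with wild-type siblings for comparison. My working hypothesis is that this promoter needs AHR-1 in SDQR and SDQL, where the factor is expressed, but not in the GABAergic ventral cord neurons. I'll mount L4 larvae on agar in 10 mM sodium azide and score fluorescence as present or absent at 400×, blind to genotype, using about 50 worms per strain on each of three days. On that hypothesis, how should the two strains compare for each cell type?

If AHR-1 is needed only in the SDQ neurons, removing it should darken those cells and leave the ventral cord fluorescent. Before relying on that, I want to be sure that a dark cell would mean a silent promoter.

Could the mutation remove the neurons altogether? To mimic the predicted result, it would have to eliminate both SDQs in most animals. Loss of ahr-1 is known to disturb their differentiation, including SDQR migration and axon guidance, but the cells are still produced and persist. Missing cells are therefore an unlikely explanation. A displaced SDQR could be overlooked, although the shift is modest and a fluorescent lateral cell body should remain evident at 400×. I would scan the surrounding region, including more ventral positions.

I also wonder whether the transgene could be silenced generally after the cross. That would dim the ventral cord as well, so those neurons provide a check in every worm. Both strains carry the same insertion, and I would make it homozygous in each.

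On this hypothesis, I expect wild-type siblings to show GFP in SDQR and SDQL in a substantial fraction of larvae, not necessarily at equal frequencies, while ahr-1(ia03) homozygotes show little or none in either cell. The GABAergic ventral cord neurons should be positive in essentially all animals of both strains. That pattern would support a cell-specific requirement for AHR-1, without establishing that it binds the promoter directly.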